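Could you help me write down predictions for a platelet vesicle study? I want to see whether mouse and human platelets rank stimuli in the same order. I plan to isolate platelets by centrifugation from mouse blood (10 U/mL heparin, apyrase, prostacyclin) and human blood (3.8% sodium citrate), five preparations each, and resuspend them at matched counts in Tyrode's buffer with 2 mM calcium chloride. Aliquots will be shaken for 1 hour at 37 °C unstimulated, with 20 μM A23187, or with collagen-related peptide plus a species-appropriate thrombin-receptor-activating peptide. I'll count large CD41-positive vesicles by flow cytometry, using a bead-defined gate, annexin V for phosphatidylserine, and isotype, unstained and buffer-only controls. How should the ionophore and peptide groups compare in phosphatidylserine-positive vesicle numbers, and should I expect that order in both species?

Let's start with what we count: particles in a scatter gate that bind both anti-CD41 and annexin V. Phosphatidylserine exposure and shedding need sustained high cytosolic calcium. A23187 with 2 mM calcium imposes that on nearly every platelet, whereas the peptides usually achieve it in only a subset.

Could the anticoagulants distort this? Citrate chelates calcium and heparin can alter platelet responsiveness, but we replace the plasma and restore calcium, and prostacyclin's effect fades. To reverse the order, carryover would have to favor receptor signaling over an ionophore that bypasses receptors. A modest change in yield is much likelier.

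What would we see without any shedding? Small or shrunken platelets, especially mouse ones, could enter the gate and carry both labels, which our blanks would miss. We should therefore check the gate against resting and activated platelets. Still, each strongly activated platelet can shed several vesicles, so remnants are more likely to inflate counts than create the ranking.

We should predict ionophore highest, peptides intermediate and unstimulated lowest in both species, keeping calcium in the staining buffer. The gaps may differ, but we shouldn't attribute their size to species alone, since the blood collection differs too.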